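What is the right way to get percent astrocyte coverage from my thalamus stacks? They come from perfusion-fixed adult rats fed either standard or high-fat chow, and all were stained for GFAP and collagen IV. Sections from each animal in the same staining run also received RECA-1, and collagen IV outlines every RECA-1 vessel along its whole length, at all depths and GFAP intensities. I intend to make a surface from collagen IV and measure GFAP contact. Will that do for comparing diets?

A coverage percentage describes only the vessels that make it into the mask. That matters in perfusion-fixed adult rat brain because collagen IV staining is often faint or absent along the segments richest in GFAP, even in healthy tissue treated with pepsin. When that happens, the mask loses well-covered wall, coverage reads low, and you need to segment another vessel label.

In your material, however, collagen IV follows the endothelial marker throughout, including where GFAP is strongest, in animals on both diets. Those segments are all in your mask, so go ahead with collagen IV.

1. Use the same anatomical region, depth range and acquisition settings for all rats, and code the files so that you are blind to diet.
2. Segment collagen IV with one consistent rule. Fill the lumens so that you measure only the outer wall, and exclude artificial end faces where vessels leave the stack.
3. Overlay the surfaces on the raw images to catch ordinary thresholding errors, and apply the same vessel caliber limits to both groups.
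4. Segment GFAP separately. Keep it out of the vessel segmentation, so that the denominator does not depend on the signal you are measuring.
5. Measure the offset between the collagen surface and clearly apposed astrocyte processes. Use it to choose a contact distance, and hold that distance constant.
6. For each rat, sum the areas across stacks and calculate 100 × vessel surface area within the contact distance of GFAP / total vessel surface area.
7. Compare diets with the animal as the unit of analysis, and report the difference with its confidence interval.

Call the outcome GFAP-positive coverage, since a normal value does not establish that the endfeet are structurally normal. Mention the agreement with RECA-1 in your methods. The stacks you already have are sufficient for this analysis.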